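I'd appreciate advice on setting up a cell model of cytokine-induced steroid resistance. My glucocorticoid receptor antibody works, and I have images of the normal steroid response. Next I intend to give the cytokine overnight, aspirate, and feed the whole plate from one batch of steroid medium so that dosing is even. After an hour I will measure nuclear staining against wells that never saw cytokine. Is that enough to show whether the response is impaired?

Split that batch and add cytokine to half, at the overnight concentration. Give each half to both pretreated and untreated wells, then divide each group's nuclear signal by the steroid-only value.

Aspirating removes the stimulus, and even a slowly acquired inhibition may not last through your steroid hour. With IL-1β, expect about a 30% reduction when it is present before and during the challenge, but little from either exposure alone. The evidence is narrow and your cytokine may differ, so compare the two pretreated groups to check whether its effect survives removal.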